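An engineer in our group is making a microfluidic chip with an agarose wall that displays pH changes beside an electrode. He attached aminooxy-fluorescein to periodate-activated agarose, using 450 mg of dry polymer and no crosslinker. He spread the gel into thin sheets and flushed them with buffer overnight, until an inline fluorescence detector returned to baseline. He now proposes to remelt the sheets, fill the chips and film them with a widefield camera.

The detector shows only that little dye was leaving the sheets. A great deal could remain unattached inside, since even sheets 100 µm thick can need days of washing, and bulk gel can hold free dye for weeks. Buffer has not been shown to solve this. Because the label attaches only at chain ends, a small residue can rival the bound signal, and its migration near an electrode would look like a pH change.

He should keep an offcut for comparison and purify the remainder as follows, using solvent-resistant filters and protecting it from light.

First, filter away the buffer and pass 300 mL water, 450 mL acetone and 15 mL DMSO over the sheets. Dissolve them entirely in 60 mL DMSO, which takes around 90 minutes. Add acetone until no further dense precipitate forms. Filter, wash with 300 mL acetone and immerse the solid in 600 mL acetone overnight. Next morning, filter and wash with 150 mL water, then 300 mL acetone. After two days of air-drying, seal it and refrigerate at 4 °C. It is unclear how much the dissolution and the soak each contribute, so neither should be skipped.

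The acceptance test should be fluorescence recovery after photobleaching. Redissolve a sample in boiling water at 1.5%, let it set and submerge it in water. With a confocal microscope focused roughly 100 µm above the glass, measure the starting intensity Ipre, bleach a 10 µm spot and immediately measure I₀. Record I(t) for about 500 seconds. Do this at several positions, continuing once for 1–2 hours to reveal slow movement.

The level at which [I(t) − I₀]/[Ipre − I₀] settles estimates the mobile fraction. The offcut, rinsed in water, serves as a positive control. He can fill the chips when the purified gel bleaches readily and shows no recovery beyond noise. Otherwise, he should repeat the dissolution, precipitation and overnight soak.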